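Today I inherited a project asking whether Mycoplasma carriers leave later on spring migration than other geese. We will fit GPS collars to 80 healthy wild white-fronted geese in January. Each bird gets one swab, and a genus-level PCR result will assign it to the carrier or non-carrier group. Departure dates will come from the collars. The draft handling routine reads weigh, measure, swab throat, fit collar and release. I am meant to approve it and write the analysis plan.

My comparison depends on correct carrier labels, so that swab has to be cloacal. Outwardly healthy wild geese commonly harbour mycoplasmas there and seldom yield them from the throat. The draft would put most carriers in my non-carrier group, obscuring any difference in departure. I will specify gentle rotation against the cloacal wall at 1–2 cm depth, followed by genus PCR with an inhibition control. Little of the evidence comes from live geese, so I will request paired swabs from a subset and see which site finds carriers the other misses.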